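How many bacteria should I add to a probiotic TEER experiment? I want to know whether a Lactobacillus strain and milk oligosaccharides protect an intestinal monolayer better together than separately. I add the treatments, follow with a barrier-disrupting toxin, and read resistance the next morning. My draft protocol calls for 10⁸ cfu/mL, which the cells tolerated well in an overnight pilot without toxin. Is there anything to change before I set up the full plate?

Best answer: Yes, center the experiment on 10⁵ cfu/mL. Joint protection can peak around there and vanish above 10⁷. Your pilot cannot settle the dose, because an overloaded monolayer may keep its resistance until toxin arrives.

Wash the bacteria free of MRS broth, which is itself protective. Prepare tenfold dilutions from 10⁸ down to 10³ cfu/mL, each with and without oligosaccharides, at a sugar concentration that gives under 10% protection alone. Put them directly on the cells, then two hours later add enough toxin to leave untreated wells at about 20% of baseline by morning.

For each well, R is final TEER over baseline TEER. Percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin), where the reference is 20% MRS plus toxin. Keep the inoculum at which the mixture most exceeds the sum of its separate ingredients.

Don't discard wells for turning yellow, since protective cultures can reach pH 5. The suggested starting density rests on limited work with one strain and cell line, so repeat your own titration to confirm it.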